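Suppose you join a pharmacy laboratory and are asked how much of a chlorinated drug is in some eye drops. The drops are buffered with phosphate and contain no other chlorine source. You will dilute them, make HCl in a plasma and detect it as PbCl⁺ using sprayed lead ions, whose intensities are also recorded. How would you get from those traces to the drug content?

You might scale by the lead reagent ions. But with chloramphenicol in concentrated glyphosate, their apex loss approaches a third while the chlorine area loses around a tenth, so scaling inflates the answer. Phosphate might do likewise, so check. Run diluted drops and solvent, each plain and with 20 µmol/L added chlorine. Subtract plain from spiked, then divide the drops' response by the solvent's. This isn't proven to beat scaling for accuracy, but it measures chlorine suppression directly. If the ratio is too far from one, quantify by standard addition and take off the reagent blank.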